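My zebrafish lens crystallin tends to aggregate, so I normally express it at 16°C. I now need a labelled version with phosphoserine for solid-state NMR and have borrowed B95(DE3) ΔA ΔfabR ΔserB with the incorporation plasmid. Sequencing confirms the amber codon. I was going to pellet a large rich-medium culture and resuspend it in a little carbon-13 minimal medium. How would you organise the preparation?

Find out first how much warmth your crystallin tolerates. The borrowed cells lack release factor 1, which lets normal amino acids slip in at the amber codon. With a concentrated, chilled culture, you could collect plenty of protein and have phosphate on only one molecule in ten.

Set up unlabelled complete medium, such as Celtone complete, at 100 mL per 500 mL baffled flask. Add 1 mL of overnight non-inducing culture and shake at 37°C. When OD600 reaches 0.6–0.8, add IPTG to 1 mM and assign flasks to 25, 30 and 37°C. Purify soluble protein after several hours and the next morning.

On Phos-tag, with unmodified crystallin alongside, calculate shifted/(shifted + shifted-free band intensity), meaning the upper band's share of the pair. Repeat the best-phosphorylated soluble condition in fully labelled complete medium, then confirm by gel and mass spectrometry. Your own check matters because experience across sites is scant.

If only cold expression works, move to a ΔserB host that retains RF1. Dense labelling is reasonable there, because failures mostly truncate, provided you can purify those fragments away.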